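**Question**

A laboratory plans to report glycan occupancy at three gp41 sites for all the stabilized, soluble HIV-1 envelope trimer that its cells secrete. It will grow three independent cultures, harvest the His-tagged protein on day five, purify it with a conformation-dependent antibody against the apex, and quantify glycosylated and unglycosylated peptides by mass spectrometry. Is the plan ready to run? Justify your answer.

**Model answer**

Batch variation is the obvious concern, but three independent cultures allow it to be estimated.

The weakness is that a fraction is thrown away before a claim is made about the total. If the sorting depends on something related to the measured property, every repeat errs in the same direction. Western blots of detergent-free worm homogenates suffer from this: spinning out debris also removes membranes, so a protein that has merely moved onto them appears depleted.

Here the flow-through is the discarded pellet, and the eluate is the cleared lysate. Trimers missing glycans may fold less well and bind less well, although that explanation is unproven. The laboratory could thus report, with tight error bars, that its cells fill sites which they often leave empty.

The plan is not ready. A conformation-dependent antibody can overstate occupancy by about 20 percentage points or more, and neither stabilization nor the distance from apex to gp41 excludes this. The gap varies by site and may differ with the construct and antibody, so it cannot simply be subtracted.

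Each harvest should be divided between antibody and nickel purification. Because the tag also captures monomers and dimers, the nickel eluate needs size exclusion, with the trimer peak checked on a native gel. The laboratory should compare each site's difference between routes with the variation between cultures, and report the tag-purified values for secreted trimer.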